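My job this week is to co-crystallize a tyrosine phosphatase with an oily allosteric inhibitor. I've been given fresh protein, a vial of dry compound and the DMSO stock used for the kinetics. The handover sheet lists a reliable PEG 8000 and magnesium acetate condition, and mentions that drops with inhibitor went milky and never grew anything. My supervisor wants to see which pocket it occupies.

That milkiness makes me suspect that the compound crashes out once its DMSO is diluted, spoiling crystal growth. Cutting the dose could leave the pocket empty, so a different vehicle comes first.

I'll take the dry material to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then pipette 0.2 µl into each 2 µl drop. Cremophor probably shelters it in micelles. With so little evidence for this blend, I'll set DMSO drops beside it and verify binding by omit map.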